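A strong change in one part looks feeble once it is added to parts that stay put. I've been reading about two examples.

Tiny cartilage spheres thawed straight into serum-free medium can lose their surface cells, probably through an abrupt osmotic change. Overall viability stays high because most cells live inside, yet the dead surfaces leave lasting seams when the spheres fuse.

Trypanosome parasites fed carbon-13 acetate show no detectable label in their fatty acids, although they are making them. A large stock, partly scavenged from serum, probably swamps the new molecules. In both cases, the uninvolved majority sets the number.

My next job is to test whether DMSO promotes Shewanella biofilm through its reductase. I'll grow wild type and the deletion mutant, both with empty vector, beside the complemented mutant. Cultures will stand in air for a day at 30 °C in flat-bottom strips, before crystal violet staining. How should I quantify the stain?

My wells also hold two populations, and a total would let the indifferent one mute the other. The oxygen-poor bottom, where DMSO-driven biofilm can mainly form, is my cartilage surface. The air–liquid ring is my stock of fat. An empty vector can swell that ring enough to hide a twofold response, so I might wrongly dismiss the reductase.

The parasite problem calls for a different tracer, but my populations sit apart, so I can simply look. I'll add plasmid-free wild type and mutant, run everything with and without DMSO, and make the bottom my primary measure. Before any solvent goes in, I'll photograph the dried wells from the side and below, and score ring and bottom separately.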